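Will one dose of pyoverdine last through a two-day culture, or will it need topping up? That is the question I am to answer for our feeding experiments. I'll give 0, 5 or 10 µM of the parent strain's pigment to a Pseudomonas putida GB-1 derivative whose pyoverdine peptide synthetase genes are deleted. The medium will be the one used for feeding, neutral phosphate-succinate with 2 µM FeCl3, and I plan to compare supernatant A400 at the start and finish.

A final pyoverdine reading normally reflects what was added, plus what the cells synthesized, minus what left the solution. The synthesis term is where the iron salt causes trouble. Wild-type GB-1 in this medium is induced by 2 µM FeCl3 but makes next to nothing with fresh 2 µM FeSO4, so a ferric control obscures the stimulation from its own added pigment.

My strain lacks the enzymes that assemble pyoverdine. However short of iron it gets, and whichever form of iron it takes up, its synthesis term is zero. There can be no induced control, so the planned comparison answers the question.

1. I'll leave the glassware in acid for two days or more, then rinse it six or seven times in ultrapure water.
2. I'll make our pH 7 medium with 4 g succinic acid, 6 g K2HPO4, 3 g KH2PO4, 1 g (NH4)2SO4 and 0.2 g MgSO4·7H2O per liter.
3. I'll prepare a batch at each pigment dose, finish it with FeCl3 to 2 µM, and take its starting A400. Each batch supplies three 5 mL tubes.
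4. Every tube gets 10 µL from a loopful of cells suspended in 1 mL of medium, followed by two days at 150 rpm and room temperature.
5. I'll pellet the cells at 13,000 g for 5 minutes and read the supernatants at 400 nm, using the zero-dose samples as background.
6. I'll convert the readings with ε = 19,000 M⁻¹ cm⁻¹, so that 10 µM corresponds to about 0.19 in a 1 cm cuvette. Final concentration divided by starting concentration gives the fraction still in solution.

That fraction is what the group needs for its dosing schedule. I'll set up the nine tubes with our usual 2 µM FeCl3 and report how much of each dose remains on day two.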